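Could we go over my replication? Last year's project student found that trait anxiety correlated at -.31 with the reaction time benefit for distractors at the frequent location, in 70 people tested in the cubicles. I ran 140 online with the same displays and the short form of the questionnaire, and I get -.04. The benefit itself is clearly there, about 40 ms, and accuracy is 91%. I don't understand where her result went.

Most likely her -.31 was a chance overestimate of a small or absent relationship. Your 40 ms benefit and 91% accuracy suggest that your task worked. Her 95% interval runs from about -.51 to -.08 and yours from -.20 to .13, and the two correlations don't quite differ significantly (p is about .06). A true value around -.13 would fit both.

The underlying difficulty is that a clear group benefit can still be a poor measure of individuals. Subtracting two noisy, highly correlated RTs often leaves little stable variation. If the benefit's reliability is .3 and the questionnaire's is .85, even a true correlation of -.30 would appear as about -.15, which takes roughly 350 people to detect with 80% power.

Your two changes could have contributed. Online testing adds variation in viewing distance and attention, which could lower reliability further. The short form probably costs little, unless it shifts the content, as some trait anxiety scales include items closer to depression.

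I'd get her raw data and put both studies through one script with the same exclusions. Start with the benefit's split-half reliability, averaged over many random splits and Spearman-Brown corrected. A few extreme people can inflate it, so plot odd against even trial scores and report it with and without bivariate outliers. If hers stays respectable and yours is poor, the setting becomes a real suspect. If both are poor, neither study says much about anxiety. Then look at her scatterplot and Spearman correlation, since a few people can produce -.31 in a sample of 70, and compare the spread of anxiety scores. Finally, rescore her questionnaire using only your short-form items. If her correlation survives, the form is unlikely to be the explanation.

Before interpreting either correlation in terms of learning, also adjust for capture (rare-location minus distractor-absent RT), using separate rare-location trials for each score. If anxious people are more strongly captured, they have more to suppress, which could mask weaker learning.

Unless something turns up, write it up as replicating the suppression effect but not the anxiety association, with both intervals, the reliabilities and a pooled estimate. I'd only collect more after piloting a longer or two-session version that ranks people consistently.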